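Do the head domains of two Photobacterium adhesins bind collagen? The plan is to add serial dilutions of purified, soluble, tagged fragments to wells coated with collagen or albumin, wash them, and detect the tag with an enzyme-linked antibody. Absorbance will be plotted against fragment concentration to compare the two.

The right analysis follows from what generates the signal.

With whole bacteria, each assay reflects how the cells were handled. In a P. damselae strain, two adhesins leave settling and biofilm staining apparently unchanged but slow the dispersal of spun pellets. That is why negative results from those assays call for rolling pellets beside a control.

Here the samples are purified proteins, so there are no cells to pack or release. Colour comes from tag retained after washing.

1. Within the detector's linear range, absorbance in a collagen well is the sum of collagen-dependent binding, nonspecific sticking and reagent background.
2. An albumin well at the same fragment concentration, c, estimates the last two terms.
3. After each coating's no-fragment blank is subtracted, the specific signal is therefore S(c) = A(collagen) − A(albumin).
4. For simple saturable binding, S(c) = Smax × c / (K + c), where K is the apparent half-saturating concentration.

This quantity answers the question asked. Run the ordinary ELISA in replicate, include a known collagen binder, and compare the corrected curves.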